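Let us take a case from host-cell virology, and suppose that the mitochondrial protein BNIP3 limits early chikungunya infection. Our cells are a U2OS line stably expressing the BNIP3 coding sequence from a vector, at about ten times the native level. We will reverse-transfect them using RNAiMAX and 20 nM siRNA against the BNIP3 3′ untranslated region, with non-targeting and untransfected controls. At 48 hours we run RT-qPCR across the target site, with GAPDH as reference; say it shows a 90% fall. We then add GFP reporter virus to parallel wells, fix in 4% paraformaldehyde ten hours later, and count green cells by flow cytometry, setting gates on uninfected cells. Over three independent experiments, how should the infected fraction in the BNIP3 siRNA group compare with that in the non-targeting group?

Let's follow the siRNA into one of these cells. It meets two kinds of BNIP3 message. The native transcript carries the 3′ untranslated region and is cleaved. The vector transcript carries the coding sequence without that region, so it has no target site and goes on being translated throughout the 48 hours and the ten hours of infection.

Now we put rough numbers on the board. We start with one part native BNIP3 and about ten parts from the vector. Removing 90% of the native part takes us from 11 to 10.1, a fall of about 8%. Our qPCR spans the target site, so it sees only the native transcript. Its 90% fall is real, but it misses nearly all of the cell's BNIP3 message.

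We might also wonder whether existing protein outlasts its message. BNIP3 normally turns over fairly quickly, so two days should allow substantial depletion once synthesis stops. More to the point, even instant loss of all native protein would leave about ten times the normal amount. The protein stays high here because it is still being made.

When the virus arrives, it therefore meets nearly the same BNIP3 level in both groups, and both have had the same lipid and RNA exposure. For infection to rise appreciably, restriction would have to be extremely sensitive to a small dip in an already large excess, which is unlikely.

We should expect about the same infected fraction in the BNIP3 siRNA and non-targeting groups across the three experiments, even though BNIP3 does limit infection. A reproducible difference would sooner suggest an off-target effect. To see the expected increase, we should use this siRNA in parental U2OS cells, or target the coding sequence, and confirm depletion by western blot and coding-region qPCR. The present line would then make a useful siRNA-resistant rescue control.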